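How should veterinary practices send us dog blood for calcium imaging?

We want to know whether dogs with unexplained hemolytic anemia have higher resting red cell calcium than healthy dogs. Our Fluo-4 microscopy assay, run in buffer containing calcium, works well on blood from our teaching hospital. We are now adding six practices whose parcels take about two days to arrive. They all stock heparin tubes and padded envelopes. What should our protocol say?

Supply them with citrate-phosphate-dextrose-adenine (CPDA) tubes and insulated boxes, and have them ship at 4°C. That decision matters most.

Human red cells left warm in heparin consume their glucose, lose ATP and become leaky to calcium. They then look too bright in the assay, which could pass for disease. Warm EDTA does not prevent this. Chelation itself hardly alters the fresh signal, so there is little reason to preserve plasma calcium. Either chilling or CPDA holds the baseline for roughly 72 hours, and CPDA offers some cover if a box warms up.

That guidance rests on limited human evidence, and results differ between labs. Dog cells handle ions differently, so begin by testing it.

1. Measure blood from local sick and healthy dogs fresh, then after 24, 48 and 72 hours in chilled CPDA with intermittent shaking. Divide each reading by that dog's fresh value. Accept only delays whose drift is small relative to the difference you seek.
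2. Have practices fill each tube to its nominal volume. Plain citrate will not do, because it lacks glucose and adenine.
3. Have them refrigerate the whole blood at once and dispatch it quickly, with padding between tubes and cold packs to prevent freezing.
4. Require an identically handled sample from a healthy dog in each parcel.
5. On receipt, calculate percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. If fragile cells have burst, the survivors may look misleadingly normal.
6. Wash and load in buffer with glucose and calcium. Returning calcium can cause a brief overload, so run a time course and choose one reading time on the plateau.

Request a separate chilled EDTA tube for indices and smears, since CPDA dilutes the sample. If your pilot shows instability, have the dogs brought to your hospital.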